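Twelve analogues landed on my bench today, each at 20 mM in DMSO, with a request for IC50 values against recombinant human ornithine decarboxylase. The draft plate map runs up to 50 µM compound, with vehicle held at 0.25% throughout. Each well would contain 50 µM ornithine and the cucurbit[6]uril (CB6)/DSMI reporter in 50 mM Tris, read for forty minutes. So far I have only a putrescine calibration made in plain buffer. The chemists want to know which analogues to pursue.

My calibration leaves out the ingredient that will matter most. At 0.25%, DMSO is about 35 mM, easily enough for a weak CB6 guest to crowd out DSMI. The signal halves near 0.056%, so I estimate that 1/(1 + 0.25/0.056), or under a fifth, would survive. Holding the vehicle constant just makes every well dim, with little separating an active enzyme from a blocked one.

My first job is to find our solvent ceiling. I expect about 0.005%, but that figure is not well established across conditions. I'll try 0, 0.005, 0.015, 0.05 and 0.25% on both CB6/DSMI and DSMI alone, subtracting the putrescine-saturated reading from the putrescine-free one to get the usable span. I'll do this in 10 mM Tris, assuming it holds the pH, since weaker buffer gives more span. It won't stop the competition.

Can I keep the live readout? At 0.005%, these stocks reach only 1 µM. Any analogue that is soluble enough in water can be remade that way, but the others need a different layout.

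For those, I'll incubate enzyme, ornithine and compound by themselves, withdraw samples at set times, dilute them into reporter and read straight away. The dilution must be at least 0.25/0.005, or 50-fold. This is the change that rescues the experiment.

It also caps putrescine at 1 µM, and early samples will hold much less. I'll redo the calibration with matching ornithine and DMSO, then choose enzyme level and sampling times. More ornithine is a later resort, as it would inflate the IC50 of any competitive analogue. If sensitivity still falls short, the more solvent-tolerant DAB derivatisation is my fallback.

Finally, I'll reserve wells without enzyme. Vehicle should barely dim them relative to plain buffer, spiked putrescine should lower both alike, and each analogue should leave the reporter undisturbed. I'll fit curves only after those checks pass.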